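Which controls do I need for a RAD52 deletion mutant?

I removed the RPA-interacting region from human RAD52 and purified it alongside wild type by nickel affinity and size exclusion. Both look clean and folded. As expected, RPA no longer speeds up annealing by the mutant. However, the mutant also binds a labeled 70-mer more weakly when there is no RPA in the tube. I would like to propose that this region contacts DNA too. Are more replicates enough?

Separate each protein by ring form before comparing them again. Recombinant RAD52 can be a mixture of open and closed rings that agree by SDS-PAGE, intact mass and CD, and size exclusion will not reliably resolve them. Your deletion can favor the closed form, which may have about a tenth of the ssDNA affinity and gains nothing from RPA. Both observations could therefore partly reflect the mixture, however many replicates you collect.

Load a Resource S column in 25 mM HEPES pH 7.0 with reductant and elute with 0.2–0.6 M NaCl. Open rings come off first, but verify that with EM class averages, since your deletion changes the charge. Not every lab sees two forms, so establish what you actually have.

Then assay open mutant against open wild type at equal ring concentrations, counting ten subunits per ring. If binding recovers, the region probably influences ring opening. If it remains weak, test the proposed DNA contact directly. Judge the RPA result separately, because this deletion can both favor closure and impair the response of open rings to RPA.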